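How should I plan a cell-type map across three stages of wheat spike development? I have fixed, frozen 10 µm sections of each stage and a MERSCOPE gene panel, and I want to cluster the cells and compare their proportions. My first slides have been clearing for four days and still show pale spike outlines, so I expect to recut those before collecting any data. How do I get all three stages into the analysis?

Those pale outlines are probably cell walls, which survive protease and detergent. Visible wheat sections can decode well, so keep yours, because demanding transparency could leave you nothing to cluster. Check their autofluorescence on the run day, bleach for 3 hours if it is high, stain with DAPI and PolyT, and load if nuclei stand out. For later slides, compare DAPI-channel background at matched settings before and after a 3–8 hour photobleach ahead of hybridization. Digest for one day at 47 °C, then hold without enzyme at 37 °C for one to four days.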